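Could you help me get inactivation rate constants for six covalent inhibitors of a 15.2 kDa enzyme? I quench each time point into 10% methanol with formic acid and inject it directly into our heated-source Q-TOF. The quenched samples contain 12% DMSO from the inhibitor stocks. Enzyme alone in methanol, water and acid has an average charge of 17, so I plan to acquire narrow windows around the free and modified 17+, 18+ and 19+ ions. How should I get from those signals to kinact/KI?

Fix the windows before collecting kinetics, because every rate depends on them. Although DMSO evaporates slowly, at 5–15% it can lower charge, even on acid-unfolded protein. Your ions could end up on the weak tail of the envelope, making small modified fractions hard to measure.

1. Expect an average near 17 × 0.85–0.9, or about 15+. Reports differ between laboratories, so verify this on your instrument.
2. Record full spectra of free and modified enzyme in the quenched solvent, including 12% DMSO, with your final source settings.
3. For each form, find the three adjacent charges with the greatest summed intensity. They should include the tallest peak, and moving one charge either way should not improve the sum.
4. Cover both forms using m/z = M/z + 1.007. Free enzyme at 14+, 15+ and 16+ would appear near 1086.7, 1014.3 and 951.0.
5. Hold DMSO constant and calculate the modified fraction as modified/(free + modified), checking response with a known mixture.

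With inhibitor in excess, fit that fraction to 1 − exp(−kobs × t), then fit kobs = kinact[I]/(KI + [I]).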